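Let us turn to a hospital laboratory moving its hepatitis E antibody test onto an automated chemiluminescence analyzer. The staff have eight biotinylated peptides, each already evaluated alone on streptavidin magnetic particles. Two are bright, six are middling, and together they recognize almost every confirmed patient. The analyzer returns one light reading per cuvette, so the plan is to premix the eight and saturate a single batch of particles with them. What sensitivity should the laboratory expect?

It may be considerably lower than that coverage suggests. Picture an antibody landing on one of those particles. One arm catches its peptide, and the other reaches for a neighbor that is wrong seven times out of eight. Then comes the wash. That explanation is unproven, but mixed coatings typically give less signal than the patient's best peptide alone, however plentiful the antigen. Bright responses have room to fall. Middling ones slip under the cutoff.

So load the two bright peptides first, half and half. Even pairs work well in some laboratories and badly in others, which means you must test yours. Run identical sera, including faint reactors, on mixed and single-peptide particles with the same detection reagents. Subtract each serum's signal on peptide-free particles, and let negative sera set a new cutoff for every blend.

Now try the middling peptides one at a time, keeping only those that bring a net gain in positives at equal specificity. Confirm the winner on new patients against both separate testing and your best single peptide.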